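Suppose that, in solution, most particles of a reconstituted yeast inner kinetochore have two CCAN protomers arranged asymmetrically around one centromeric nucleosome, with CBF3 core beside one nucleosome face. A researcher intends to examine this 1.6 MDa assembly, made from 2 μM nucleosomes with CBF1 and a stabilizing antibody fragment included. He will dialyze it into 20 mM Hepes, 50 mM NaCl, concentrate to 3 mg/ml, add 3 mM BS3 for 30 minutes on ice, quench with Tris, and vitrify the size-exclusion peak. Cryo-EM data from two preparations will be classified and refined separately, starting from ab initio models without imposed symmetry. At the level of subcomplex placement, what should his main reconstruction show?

Let's follow the particle through each step. Hepes has no primary amine to consume BS3, and 50 mM NaCl favours protein-DNA contacts. Concentrating to 3 mg/ml gives us about 2 μM complex, close to the starting nucleosome concentration, so we expect little new association. CBF1 binds its DNA motif, and the antibody fragment occupies a histone surface, but both already belong to the assembly whose arrangement we were given.

BS3 deserves more thought, because it neutralizes lysines and could capture rare contacts. Its spacer is only about 11 Å, though, so it joins surfaces that already approach each other. To change our answer, it would have to relocate a whole protomer or CBF3 in most particles. Thirty minutes on ice is far more likely to fix the prevailing arrangement and restrict some hinges. Tris then quenches the reagent, and size exclusion removes most aggregates and free components.

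Finally, the grid exposes us to the air-water interface, which can strip off subunits. Cross-linking protects against this, and classification should separate damaged particles. With no symmetry imposed, we also avoid averaging the two different sides together.

We should therefore see one centromeric nucleosome with two asymmetrically arranged CCAN protomers and CBF3 core beside one nucleosome face, in both preparations. Flexible edges may be blurred and minor classes may lack components, but the main reconstruction should match the dominant solution architecture.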